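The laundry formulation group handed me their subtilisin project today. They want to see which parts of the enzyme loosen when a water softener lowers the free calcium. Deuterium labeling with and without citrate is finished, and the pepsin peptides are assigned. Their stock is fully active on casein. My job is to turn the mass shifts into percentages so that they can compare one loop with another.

Most people would drop the stock into deuterated guanidine and call the result 100 percent. I doubt subtilisin would stop working instantly, though. Molecules still folded could chew up their unfolded neighbors, leaving me without maximum values for the damaged loops. No later quench could bring those back.

So I'll split the stock, treat half with the active-site inhibitor PMSF, and verify that activity is gone before adding denaturant. The other half gets only solvent. I need it because PMSF attaches to the catalytic serine and can move that peptide from its expected mass.

Both halves then get three hours at 25 °C in reducing 6 M deuterated guanidine, at the labeling deuterium fraction, followed by our normal workup. The percentage is 100 times the sample's mass gain divided by the control's. I'll use the treated half for vulnerable peptides and the untreated half for the catalytic one, if present.

This concern rests on a different enzyme, so I'll look for peptides that PMSF rescues. Anything missing from both halves stays in uncorrected daltons.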